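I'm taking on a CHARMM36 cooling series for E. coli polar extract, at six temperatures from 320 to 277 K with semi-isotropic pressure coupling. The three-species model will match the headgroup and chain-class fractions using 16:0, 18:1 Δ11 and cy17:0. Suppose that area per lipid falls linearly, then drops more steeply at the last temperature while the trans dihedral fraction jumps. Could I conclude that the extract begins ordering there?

I'd be assigning a transition to a many-component substance after watching a few-component copy. Transitions depend on how well neighbours fit, and scarce, awkwardly shaped components probably delay ordering. Remove them and it can set in at a higher temperature.

My class totals would be right, but every unsaturated chain would have the same length and kink. The bend would therefore show that my model orders. Crediting it to the extract could put the onset too warm, and repeating the same model wouldn't expose that.

Reduction to dominant native chains can itself cause cold ordering. Labs disagree on how generally, so I need a full-composition series, with microsecond replicates at 277 K, to compare values and slopes. If that stays linear, the bend comes from my simplification. I'd then swap Δ11 for non-native 18:1 Δ9, whose more central double bond can make up for the missing diversity. I'd also hold saturation near 37%, even though that takes a lipid without a saturated chain. My starting mixture for the repeat comparison would be 72% POPE, 23% di-cy17:0 PG and 5% cardiolipin carrying two 16:0, one oleoyl and one cy17:0.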